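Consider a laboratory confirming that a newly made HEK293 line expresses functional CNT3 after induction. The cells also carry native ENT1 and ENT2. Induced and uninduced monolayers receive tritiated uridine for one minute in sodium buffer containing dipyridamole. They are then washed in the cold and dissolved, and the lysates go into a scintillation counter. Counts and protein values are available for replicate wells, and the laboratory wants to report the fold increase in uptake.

The choice of inhibitor needs special care when unlabelled uridine is measured by mass spectrometry. That measurement includes the cells' own uridine, and dipyridamole can raise the control enough to narrow the induced/uninduced ratio, possibly by preventing endogenous uridine from leaving.

Here the readout is radioactivity. The cells' own uridine carries no tritium, so it contributes no counts however much of it is retained. Dipyridamole serves its usual purpose of limiting tracer entry through ENT1 and ENT2, and the laboratory can analyse the experiment as planned.

Subtract the counter background and correct for counting efficiency. Convert the activity to picomoles using the specific activity of the uptake solution, then divide by incubation time and protein. Divide the mean induced rate by the mean uninduced rate, and report this fold increase with the variation among replicates.

If a measure of transport capacity is also wanted, divide the difference between the two rates by the uridine concentration, provided uptake is linear over that minute. Acceptance limits for later batches should come from known-good cells tested under these conditions.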